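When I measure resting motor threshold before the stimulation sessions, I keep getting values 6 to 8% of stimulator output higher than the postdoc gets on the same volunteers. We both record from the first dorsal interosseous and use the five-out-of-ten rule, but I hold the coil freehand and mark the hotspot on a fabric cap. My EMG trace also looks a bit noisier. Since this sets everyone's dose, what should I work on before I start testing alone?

Work on coil positioning first. Being slightly off the hotspot, tilted or rotated raises the apparent threshold, and a consistent 6 to 8% gap would mean overdosing people.

- Search in 1 cm steps at a slightly suprathreshold intensity, with three or so pulses per site. Keep the coil tangential, with the handle pointing backwards at 45 degrees to the midline, and support the cable.
- Caps slip, so align yours to measured distances from the nasion and ears, draw the coil's outline on it and recheck often. Use neuronavigation if you have it.
- Noise can hide 50 µV responses. Abrade and clean the skin, check the ground and move leads away from mains cables, aiming for a baseline under 20 µV peak to peak. Reject trials with muscle activity, which lowers threshold.
- Match the postdoc's procedure, finishing in 1% steps with at least five seconds between pulses.

To find the cause quickly, both measure one volunteer using the postdoc's electrodes and hotspot. If the gap remains, it's your coil handling. If it closes, switch to your own hotspot, then your own electrodes, and see when it returns.

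Before testing alone, aim to agree within about 2 to 3% of stimulator output on five volunteers, blind to each other's values. Until then, use the postdoc's thresholds for dosing.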